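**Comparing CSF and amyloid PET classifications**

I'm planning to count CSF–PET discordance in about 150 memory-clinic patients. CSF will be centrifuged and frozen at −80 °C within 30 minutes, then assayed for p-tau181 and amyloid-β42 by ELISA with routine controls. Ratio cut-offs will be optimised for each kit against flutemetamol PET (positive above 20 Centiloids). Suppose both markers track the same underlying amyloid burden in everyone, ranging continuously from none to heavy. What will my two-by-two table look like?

Each test turns a continuous, imperfectly measured quantity into a yes or no. The CSF ratio carries error from two ELISAs, perhaps roughly 10–15% combined, plus variation from amyloid-β42 sticking to tubes. PET has its own error of a few Centiloids. These errors are largely independent. They rarely matter for someone with no amyloid or a heavy burden, but a patient whose true burden is close to the threshold can land on either side in either test.

Your table will therefore have two large concordant cells and a small number of patients in the discordant cells, even though both markers track exactly the same biology. Prompt freezing and routine controls limit the error without removing it. Optimising the cut-off aligns the two thresholds, but cannot remove scatter around them.

The count depends mainly on how many patients are borderline. As a rough illustration, if 30 of your 150 lie close enough for error to matter and a third of those receive conflicting labels, you will have 10 discordant cases. With about half the cohort positive, that would look like this:

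| | PET positive | PET negative |
|---|---|---|
| CSF positive | 70 | 5 |
| CSF negative | 5 | 70 |

The split between the discordant cells will depend on how you weight sensitivity and specificity. Agreement will also look slightly better than it would in new patients, because the cut-offs were fitted to these data.

Such discordance could account for your entire count, so it would not by itself show that one marker changes earlier or identifies a distinct subgroup. Plot the continuous ratio against Centiloids, define an intermediate zone in advance, and re-assay discordant samples alongside some concordant ones. Under your assumption, disagreements should cluster near the cut-offs and some will switch on repeat. Reproducible disagreement well away from the cut-offs would be the reason to look for a biological difference.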